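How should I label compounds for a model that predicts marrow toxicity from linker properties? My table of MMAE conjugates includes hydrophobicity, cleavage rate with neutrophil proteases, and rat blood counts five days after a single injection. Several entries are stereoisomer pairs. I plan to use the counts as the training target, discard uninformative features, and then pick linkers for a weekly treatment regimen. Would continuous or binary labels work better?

Use continuous labels, but change what they measure. Day 5 counts appear mainly to capture hydrophobicity, so your model could discard cleavage rate even if it matters during weekly treatment. Cleavage seems to cause delayed, accumulating damage. Take pairs matched for hydrophobicity, loading and antibody exposure, and dose rats weekly four times alongside vehicle controls. Build a separate target from neutrophils and reticulocytes on days 22 and 29, confirmed by marrow histology. Support for this split is slim, so check whether your pairs diverge late before dropping that feature.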